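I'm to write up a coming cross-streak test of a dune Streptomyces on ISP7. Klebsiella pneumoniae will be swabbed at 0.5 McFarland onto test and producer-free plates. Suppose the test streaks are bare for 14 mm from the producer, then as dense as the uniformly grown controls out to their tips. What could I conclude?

Most people would ask whether ISP7 supports Klebsiella properly, but uniform controls would answer that.

I'm more interested in reducing a plate to one number that presumes a standard pattern, since real cases with another pattern then go uncounted. Sequencing of tumor nuclei suffers this way when a mitochondrial RNA cutoff suited to healthy tissue discards cancer cells from dying regions. With my organisms and medium, the indicator can grow beside the producer and fail farther away, so even a zero gap can conceal activity.

That requires some inhibition to lie beyond the first growth. In the result I'm supposing, growth is normal from there to the tip, and the gap contains the entire effect. I would use the ordinary measurement and report that the isolate inhibits this strain on ISP7, with a 14 mm zone.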